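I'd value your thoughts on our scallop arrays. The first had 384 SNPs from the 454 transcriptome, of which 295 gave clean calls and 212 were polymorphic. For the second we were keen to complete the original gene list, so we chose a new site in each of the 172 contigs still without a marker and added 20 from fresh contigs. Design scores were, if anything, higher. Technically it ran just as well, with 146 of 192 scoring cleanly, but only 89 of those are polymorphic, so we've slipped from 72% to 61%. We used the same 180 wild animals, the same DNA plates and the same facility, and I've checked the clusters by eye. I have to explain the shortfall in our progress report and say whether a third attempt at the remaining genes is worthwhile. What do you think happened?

Most likely, the shortfall comes from the 83 contigs that were monomorphic first time. Whatever produced one false or rare SNP in a contig, such as faulty 454 reads, misalignment or a rare haplotype, is liable to produce another. The 89 that failed technically should do about as well as fresh contigs, because that problem is probably local, such as an intron or variant under an oligo, and a new site escapes it. That fits your unchanged technical success. Design scores assess whether the flanks suit the chemistry, so they wouldn't warn you that a variant isn't real.

The shortfall is modest, about 16 markers against the 105 expected at 72%, and chance may contribute. You can check the explanation with data you already have:

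- Split the second array into previously monomorphic, previously unscorable and fresh contigs. If the last two held near 72% polymorphic among clean calls, your totals would put the first a little under half. Add confidence intervals, as 20 fresh contigs are only a rough guide.
- Compare read depth, minor allele read count and distance from homopolymers between polymorphic and monomorphic sites. Your second choices may also have had weaker support, especially if you ranked them by design score.

I wouldn't run a third array on all the remaining genes from the same evidence. Contigs that have only failed technically are worth another site clear of the old oligos, although two failures could mean short exons or very variable flanks throughout. Put any with a monomorphic result last, budgeting at least three assays per marker instead of two. If you just need more markers, use fresh contigs, favouring sites with at least ten reads, three or more carrying the minor allele, and no adjacent homopolymer. For indispensable genes, sequence genomic amplicons from 12 to 24 of your wild animals first, which confirms the SNPs and reveals introns and flanking variants. Aligning to a scallop genome will help you place primers and spot paralogues.

If the breakdown agrees, the report could say: "The second array added 89 polymorphic markers, bringing the total to 301. Technical success was unchanged (76% versus 77%). Polymorphism among scorable assays was lower (61% versus 72%), probably because 43% of assays targeted previously monomorphic contigs. Further work on these will be limited to priority genes with independently confirmed variants."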